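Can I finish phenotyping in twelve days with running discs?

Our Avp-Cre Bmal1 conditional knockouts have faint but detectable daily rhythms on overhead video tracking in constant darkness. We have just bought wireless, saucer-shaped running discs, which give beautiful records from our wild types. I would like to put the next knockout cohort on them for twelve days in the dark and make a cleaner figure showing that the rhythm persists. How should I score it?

Most people would run one periodogram over the twelve days and count the significant peaks. That could pass mice whose rhythms are about to disappear. This genotype usually stays weakly rhythmic in home-cage movement, but on wheels most become arrhythmic after roughly 10–20 days of darkness. A disc also measures voluntary running, so don't count on it to clean up the rhythm. Agreement between devices is a safer bet for period shifts in strongly rhythmic mutants.

Book four weeks. For each mouse, run chi-square periodograms on days 1–7 and 22–28, report the fraction rhythmic in each, and find any breakdown on the actogram. Make sure controls pass in those short windows and knockouts still run enough to score.

Keep the cameras going, ideally on a parallel group without discs too. If only running loses its rhythm, suspect that particular output. If all readouts fail only in disc cages, suspect disc access. If both groups fail, suspect time in darkness.

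Findings vary between labs, and running has not been shown to cause the loss, so let that comparison decide for your colony.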